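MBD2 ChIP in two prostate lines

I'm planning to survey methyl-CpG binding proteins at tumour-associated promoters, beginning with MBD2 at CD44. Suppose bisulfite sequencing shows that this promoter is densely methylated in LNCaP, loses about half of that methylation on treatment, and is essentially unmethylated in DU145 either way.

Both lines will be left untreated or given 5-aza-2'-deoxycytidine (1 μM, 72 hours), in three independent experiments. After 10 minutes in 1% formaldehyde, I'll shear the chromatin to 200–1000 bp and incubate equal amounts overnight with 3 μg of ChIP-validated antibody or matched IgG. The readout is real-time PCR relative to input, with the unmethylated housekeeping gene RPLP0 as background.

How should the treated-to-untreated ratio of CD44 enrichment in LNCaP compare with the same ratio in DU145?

I'll start with what MBD2 has to bind. Untreated LNCaP offers dense methyl-CpG at CD44, so I expect enrichment well above IgG and RPLP0. Treatment removes about half of that methylation and leaves some remaining sites hemimethylated, which MBD2 binds poorly. DU145 offers almost no methyl-CpG in either condition.

Could the drug also change how much MBD2 the cells contain? That wouldn't cancel against input or RPLP0. DU145 wouldn't correct for it either, since it is a different line with little specific CD44 signal to lose. However, to erase the expected fall, available MBD2 would have to roughly double or more, with binding far from saturation. I have no reason to expect that, and a decrease would only deepen the fall. A nuclear MBD2 blot would help apportion the effect, but this possibility doesn't change my prediction.

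I also wonder whether growth arrest and toxicity would alter chromatin recovery between treated and untreated cells. Input corrects for DNA amount and locus copy number, while IgG and RPLP0 track nonspecific recovery. What remains would need to be a roughly twofold bias specific to CD44 to hide the loss, which seems unlikely.

So I expect the treated-to-untreated ratio to be lower in LNCaP than in DU145. LNCaP should fall clearly below one, perhaps to roughly a half, although occupancy needn't track methylation linearly. DU145 should stay near one. Because that is background divided by background, it will be noisy, and I would show the underlying enrichments alongside both ratios.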